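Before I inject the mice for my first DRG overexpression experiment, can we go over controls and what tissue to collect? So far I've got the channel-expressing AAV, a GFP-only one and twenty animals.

I'd use two animals to check expression and injection technique, then randomize the remaining eighteen to nine per vector, balanced by sex and cage. GFP-only is the right main control, provided capsid, promoter, genome dose and volume match. Expression from it is often stronger, and at high doses the GFP vector can itself stress or kill neurons, so compare against a little uninjected tissue if you can borrow some. A nonconducting channel mutant is a good follow-up if you find an effect.

Make sure you can detect the introduced channel, using a tag, a validated antibody or a vector-specific RNA probe. Take behavioral baselines before injection, code the vectors, set exclusion rules now, and allow three to four weeks for expression.

Assuming lumbar delivery, collect L3 to L5 DRGs on both sides, lumbar cord, sciatic nerve and hind paw skin, plus some liver to check spread. After intrathecal injection both sides are transduced, so the opposite side isn't a negative control.

To get the most from each mouse, perfuse with cold PBS, snap-freeze one side's ganglia for qPCR or western blot, and fix the other side in 4% paraformaldehyde for about two hours. Stain for the transgene, a neuronal marker, ATF3 and Iba1 to distinguish channel effects from injury, and keep a few sections for H&E to look for satellite cell nodules replacing neurons. When counting, check the GFP channel too, since very bright neurons can lose Nissl staining and be missed. If you want recordings, reserve about three mice per group for live cells. Practice finding the levels beforehand, counting from the last rib.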